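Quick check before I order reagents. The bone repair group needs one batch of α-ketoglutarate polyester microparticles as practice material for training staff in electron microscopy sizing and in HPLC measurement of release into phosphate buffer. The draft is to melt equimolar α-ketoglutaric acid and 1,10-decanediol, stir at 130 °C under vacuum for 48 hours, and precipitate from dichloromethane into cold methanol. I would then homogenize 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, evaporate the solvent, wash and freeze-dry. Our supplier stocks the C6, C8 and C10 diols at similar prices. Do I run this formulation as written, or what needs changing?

The batch has to provide particles that can be imaged and a release signal that can be integrated, and the formulation should be judged on that basis. Besides linking the acid units, the diol sets hydrophobicity and chain packing. Decanediol will slow hydrolysis relative to the shorter diols, which might matter for dosing a bone defect, but no dose is required here. It also favours a solid that precipitates and handles well, so similar prices are no reason to switch.

The acid brings a ketone and some susceptibility to decarboxylation, while vacuum can remove a little diol along with the water. Both could limit chain length, but modest molecular weight is adequate for making particles. The acid also catalyses its own esterification, leaving no metal residue. Methanol could esterify chain ends, although brief, cold contact makes that negligible. Its main side effect is loss of short oligomers, affordable when each emulsion needs only 50 mg.

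Polyvinyl alcohol will partly remain on the surface after washing. It helps redispersion, adds little to a micrometre-scale diameter and absorbs too weakly in the ultraviolet to trouble the assay. Dichloromethane softens the polymer, but evaporation and freeze-drying deal with that. A broad size distribution from homogenization is perfectly useful for teaching sizing, and ordinary polymer imaging conditions should accommodate the low melting temperature.

Phosphate elutes near the solvent front, and α-ketoglutarate is weakly retained, but a standard organic acid method separates them. Some released material will be soluble esters, so free acid will understate total degradation. That does not undermine an exercise in measuring free acid, especially as even one percent release from a few milligrams per millilitre should be measurable.

Run the formulation as written and order the 1,10-decanediol. I am confident that it is suitable for both training exercises, and nothing needs changing.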